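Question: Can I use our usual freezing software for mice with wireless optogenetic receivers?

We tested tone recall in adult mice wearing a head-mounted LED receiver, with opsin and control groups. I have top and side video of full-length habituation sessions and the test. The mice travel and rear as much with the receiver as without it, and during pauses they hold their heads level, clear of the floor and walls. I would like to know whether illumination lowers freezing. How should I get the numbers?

Best answer: Yes, your usual software is suitable. Head-mounted equipment becomes a problem when mice rest its weight on a surface, with the nose lowered or the head tipped sideways. Resting and freezing then look the same to both people and programs. Your side footage shows unsupported, level heads, and activity is unchanged by the receiver, so that concern does not apply.

Ask someone who does not know the groups to score a selection of clips, counting freezing whenever only breathing is visible for at least your lab's standard minimum duration. Adjust the motion threshold to match, confirm the match on fresh clips, and apply identical settings to both groups. If the LED is visible on camera, make sure its flashes do not register as movement.

Next, verify that controls show little immobility before the first tone and more during it. For each mouse, divide time frozen during tones by total tone time and multiply by 100. Compare those percentages between groups, treating each mouse as one observation.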